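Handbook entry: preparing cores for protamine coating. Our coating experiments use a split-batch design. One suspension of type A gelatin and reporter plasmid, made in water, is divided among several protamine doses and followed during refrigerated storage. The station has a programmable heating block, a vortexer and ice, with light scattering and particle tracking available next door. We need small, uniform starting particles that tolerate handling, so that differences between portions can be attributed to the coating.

The order of the temperatures matters most. Dissolve hot, assemble at 37 °C, and reheat only once the particles exist.

1. Dissolve gelatin at 55 °C in purified water near pH 6. The components associate by charge and need no added salt.
2. Prepare plasmid at 100 µg/mL and gelatin at that concentration times the intended mass ratio. For example, 30:1 requires 3 mg/mL, because the volumes will be equal.
3. Reset the block to 37 °C and wait until both liquids reach it, using a probe in a matching tube of water. Leaving the block at 55 °C is convenient, but can yield uneven cores of twice the diameter or more, which every portion would inherit. Compact packing may need gelatin helices that melt above about 40 °C, although this is unproven.
4. Transfer the DNA into an equal volume of gelatin and vortex at full power for one minute to distribute it quickly.
5. Before committing a batch, pilot ratios from 20:1 to 100:1, reading size, polydispersity and zeta potential. Adopt a slightly charged formulation of 150–200 nm with polydispersity near 0.2. Do not average two successful ratios, since the midpoint may be neutral and aggregate.
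6. Before splitting and coating, run four cycles of 30 minutes in the block at 55 °C and 5 minutes in ice water at 0 °C. This probably gels the existing cores and helps coated particles hold their size at 4 °C for weeks rather than days. It also avoids crosslinkers that might react with the plasmid.
7. Compare tracking counts of cycled and uncycled samples before and after four hours in 37 °C medium. Size alone would miss particles that have disappeared.

Support is limited to one gelatin, with cycling examined only at 30:1. Rescreen temperature and ratio whenever the gelatin or buffer changes.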